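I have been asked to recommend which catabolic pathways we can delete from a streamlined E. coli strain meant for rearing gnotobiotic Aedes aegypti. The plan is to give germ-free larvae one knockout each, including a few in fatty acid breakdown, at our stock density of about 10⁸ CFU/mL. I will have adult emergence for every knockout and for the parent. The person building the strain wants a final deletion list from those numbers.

Each emergence figure comes from a particular strain delivered at a particular dose, and the dose can decide the answer. On sterile fish food, MG1655 lacking fadE or fadH matches its parent at our stock density, yet from a small inoculum only about half to two-thirds of larvae become adults. I could end up recommending a deletion that matters.

So every candidate needs a dilute arm beside the dense one, with the parent in both and bacteria-free controls. I will start near 10³ CFU/mL, plate what I deliver, and go higher if the parent cannot reliably support development. Whether our other pathways are masked is unknown, so they get both doses too.

I will also count CFU in the water over time and in larvae, including fourth instars. A shortfall with normal counts calls for complementation. A shortfall with low counts calls for an intermediate dose, to sort out growth or colonization before I blame metabolism.

Only pathways whose knockouts keep up with the parent at both doses will go on the deletion list.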